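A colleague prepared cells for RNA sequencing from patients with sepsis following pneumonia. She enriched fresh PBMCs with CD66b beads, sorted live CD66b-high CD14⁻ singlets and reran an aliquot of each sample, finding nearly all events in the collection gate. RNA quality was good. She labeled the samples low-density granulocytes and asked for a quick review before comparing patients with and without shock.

Her label is appropriate, and the comparison can proceed. Trouble arises when the bead product from sepsis PBMCs is used directly, because CD66b-low CD14⁺ monocytic cells can be captured, counted as pure and sequenced with the granulocytes. Here the RNA came from cells sorted as CD66b-high and CD14⁻, which excludes that population, and the rerun confirmed the sort. She needs no further depletion or adjustment for monocytic content. She should run her usual differential expression analysis and interpret the results as belonging to low-density granulocytes.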